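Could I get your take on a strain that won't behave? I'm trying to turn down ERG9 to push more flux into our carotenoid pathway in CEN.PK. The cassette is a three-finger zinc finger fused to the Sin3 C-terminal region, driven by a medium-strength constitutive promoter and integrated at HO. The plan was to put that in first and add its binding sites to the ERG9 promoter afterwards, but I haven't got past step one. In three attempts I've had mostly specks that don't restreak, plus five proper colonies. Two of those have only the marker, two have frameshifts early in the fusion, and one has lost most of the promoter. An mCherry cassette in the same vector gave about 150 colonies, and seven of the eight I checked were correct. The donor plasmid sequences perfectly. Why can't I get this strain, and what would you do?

Your fusion is very likely toxic, and you're selecting for cells that have lost it. All five healthy colonies lack a working cassette, through three different routes, while mCherry integrates well and the donor is correct. ERG9 knockdown isn't the explanation, since its binding sites aren't there yet.

The likeliest cause is off-target repression. Three fingers recognise only about nine base pairs, which typically means dozens of genomic sites plus near matches, where Sin3 could repress genes needed for growth. With a binder like Zif268, even moderate, low-copy expression can stall growth, so I wouldn't count on a weaker promoter to rescue yours. Less likely, the Sin3 fragment is sequestering Rpd3 or other partners.

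For the goal of more carotenoid, I'd drop the repressor and replace the ERG9 promoter directly:

1. Swap in the HXT1 promoter, which is active in high glucose and falls as glucose runs out. This is an established way to divert FPP after the cells have grown, and takes one transformation. Select on 2% glucose.
2. In parallel, try two or three weak constitutive promoters, which may suit you better if the process is glucose-limited throughout. The methionine-repressible MET3 promoter gives external control, though cells consume the methionine.
3. Compare growth, carotenoid titre and, if possible, squalene in several clones of each. ERG9 is essential, so aim for partial knockdown, and don't count on ergosterol supplements because aerobic cells take up little sterol.

If you need a synthetic repressor, rebuild it on TetR and add tet operators to the ERG9 promoter. The 19-base operator is much more specific, and yeast tolerate the Sin3 C-terminus on TetR. It represses much less strongly than Tup1, which may suit a partial knockdown. Or use dCas9-Mxi1 with guides against the native ERG9 promoter, which saves adding sites.

If you must keep the zinc finger, put the fusion under a tight inducible promoter and integrate it uninduced. Build zinc-finger-only and nuclear Sin3-only versions alongside, then spot dilutions with and without inducer. If only the full fusion harms growth, move to the more specific binder. If Sin3 alone does it, lower expression or change the repression domain.

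Whichever route you take, make sure GGPP synthase can keep up, or the spare FPP will tend to end up as farnesol rather than carotenoid.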